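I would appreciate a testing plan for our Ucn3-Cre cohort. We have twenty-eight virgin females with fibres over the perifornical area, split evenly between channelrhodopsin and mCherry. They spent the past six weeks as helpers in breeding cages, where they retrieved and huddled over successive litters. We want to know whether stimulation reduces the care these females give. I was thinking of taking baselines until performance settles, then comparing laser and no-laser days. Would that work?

Yes, that will work. Starting with baselines is risky when females have never cared for pups, because one unstimulated encounter can establish parenting that Ucn3 stimulation no longer overrides. Your females have already spent six weeks retrieving and huddling. They have no first encounter left to protect, so you can use baselines to reduce noise in the usual way.

1. Settle each female in her own test cage with a nest, and habituate her to the room and tether.
2. Run a tethered, unstimulated test daily until retrieval is steady. Decide the criterion beforehand and apply it to both groups.
3. For each test, put two pups aged one to four days opposite the nest. Record for five minutes from first snout contact, then return the pups to their mother. Intervene immediately if a pup is bitten.
4. Randomly assign half of each group to laser ON then OFF, and half to the reverse. Keep the spacing fixed, and give mCherry females the same light.
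5. Have someone blind to group score pups retrieved, retrieval latency, time in the nest with pups and investigation bout length. Retain failures to retrieve as censored latencies.
6. Test the group-by-laser interaction, accounting for repeated measures and including session order. Report how much the ON minus OFF change differs between groups, with a confidence interval. For latency, use a survival model that allows for repeated tests.
7. Compare OFF sessions that follow stimulation with baseline to look for lingering effects. Check locomotion, viral expression and fibre placement before attributing any change to parenting.

Describe the outcome as the effect of stimulation on established care. It may be small, since experienced females can be resistant, but that would be a valid answer to your question. It would not tell you how females respond on first meeting pups.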